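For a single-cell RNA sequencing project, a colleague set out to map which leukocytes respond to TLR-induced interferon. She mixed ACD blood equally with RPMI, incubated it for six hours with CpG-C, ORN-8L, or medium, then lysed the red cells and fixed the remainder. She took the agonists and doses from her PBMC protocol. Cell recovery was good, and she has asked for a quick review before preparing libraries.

Both stimuli are oligonucleotides, and they met the cells in whole blood. Under these conditions, expect predominantly IL-1/NF-κB activation, so the interferon response familiar from her PBMCs may be missing from the libraries. Results elsewhere are inconsistent, so she should first compare IL1B, TNF, MX1, and IFIT1 in spare stimulated and medium-only aliquots. If the interferon genes are flat, she should repeat with R837 or R848, small molecules that induce them in this matrix, alongside an IFN-α control. For interferon driven specifically by TLR9, she should return to PBMCs.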